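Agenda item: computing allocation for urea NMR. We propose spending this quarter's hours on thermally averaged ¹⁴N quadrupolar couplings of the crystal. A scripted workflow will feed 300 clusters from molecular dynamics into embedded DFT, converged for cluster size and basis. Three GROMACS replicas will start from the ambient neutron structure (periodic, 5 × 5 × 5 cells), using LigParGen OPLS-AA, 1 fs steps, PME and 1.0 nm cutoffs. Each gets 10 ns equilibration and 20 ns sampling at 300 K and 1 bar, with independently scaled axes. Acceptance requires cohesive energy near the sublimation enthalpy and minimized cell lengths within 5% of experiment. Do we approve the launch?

The DFT will return the electric field gradient at nitrogen in whatever geometry each snapshot supplies. Calling the average a coupling of crystalline urea requires that the simulation still hold the real tetragonal structure, with its hydrogen bonds, after equilibration at 300 K.

Do the acceptance tests show that? Cohesive energy measures overall binding, and quite different packings can lie within a few kilojoules per mole. Minimized cell lengths show that a local minimum exists near the starting structure, but minimization cannot reveal whether thermal motion will escape it. Both tests could pass for a crystal that rearranges within nanoseconds.

Is that a serious risk here? LigParGen supplies generic parameters and charges that were not fitted to this solid. Urea has an unusually open lattice, with each oxygen accepting four hydrogen bonds, and its stability depends on the charges and amino torsions. Independently scaled axes give it freedom to distort into another packing. The nitrogen coupling is sensitive to exactly those contacts, yet the script would process the altered clusters without complaint. Three replicas could agree because they share the same force field.

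Other concerns are smaller. The shortest box edge is about 2.35 nm, more than twice the cutoff. The 1 fs step and PME are appropriate, and cluster size and basis are already converged. Three hundred snapshots should give a useful average if they sample the right phase.

The missing evidence is cheap, since the box contains only 250 molecules and equilibration is already planned. Run the three 10 ns equilibrations and compare their final portions with the neutron structure, looking for equal a and b, thermal cell lengths near experiment, carbonyls still antiparallel along c, and an intact hydrogen-bond network. If these hold, continue to sampling and release the DFT hours provided they persist. If they fail, switch to a force field parameterized for crystalline urea and require it to pass the same comparison before extracting clusters.

Approve the molecular dynamics now, and hold the DFT allocation until the lattice has been shown to survive at 300 K.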